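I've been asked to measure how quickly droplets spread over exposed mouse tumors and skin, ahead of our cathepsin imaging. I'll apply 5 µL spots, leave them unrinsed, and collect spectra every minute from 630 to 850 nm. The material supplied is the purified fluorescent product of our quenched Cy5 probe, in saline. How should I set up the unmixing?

Everything I apply stays under the camera, so I should ask whether it includes a second species that could be counted as the first. Overlapping signals get lumped together, as when secondary products absorb ultraviolet light and make decomposed S-nitrosoglutathione seem still present.

With the quenched probe itself, that species would be the intact form, whose glow passes for activation. Its spectrum can differ, so I would fit it separately, taking references from just-treated skin and peak tumor, each minus autofluorescence.

But that requires intact probe, and this vial holds only purified product. There is no quenched form to account for. I'll record tissue and stage beforehand, take one dye spectrum from a spot on tissue with autofluorescence subtracted, and unmix with those three. Then I'll plot the area of each spot against time.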